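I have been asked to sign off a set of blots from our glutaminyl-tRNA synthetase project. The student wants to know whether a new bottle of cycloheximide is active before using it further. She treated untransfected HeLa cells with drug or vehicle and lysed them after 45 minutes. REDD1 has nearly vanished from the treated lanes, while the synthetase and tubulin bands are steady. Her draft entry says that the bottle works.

Can I trust REDD1 for this? It becomes unreliable when a synthetase has been depleted for days and someone takes a normal band to mean normal translation. Its level is its synthesis rate divided by its degradation constant, and over days both can adapt. A severe deficit can then go unseen, and I would want metabolic labeling before concluding anything.

These cells had no knockdown, though, and the exposure lasted 45 minutes. There was no long period of adaptation. When production stops abruptly, a short-lived protein drains away while stable proteins stay put, which is just what she sees. The steady synthetase and tubulin bands also argue against underloaded lanes.

Her question is only whether the drug acts, so she needs no precise rate. Neither radiolabeling nor a titration lasting several days would change the decision.

I will sign it off with this wording: "REDD1 fell within 45 minutes of cycloheximide addition, consistent with an acute translation block." She can start using the bottle.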